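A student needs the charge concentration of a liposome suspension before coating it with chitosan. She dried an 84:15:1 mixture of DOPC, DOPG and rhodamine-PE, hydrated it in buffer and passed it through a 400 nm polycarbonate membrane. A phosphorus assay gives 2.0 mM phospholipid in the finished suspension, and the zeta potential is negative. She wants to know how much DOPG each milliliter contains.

The amount of each lipid in finished vesicles equals the amount supplied multiplied by the share that survives preparation. With starting fractions xᵢ and relative retentions rᵢ, the final fractions are therefore fᵢ = xᵢrᵢ/Σ(xⱼrⱼ). Solving for the mix that delivers targets tᵢ gives xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

This inversion matters when retentions are unequal, as when small vesicles are fused inside fluorinated-oil droplets and then released. On that route, DOPC and rhodamine-PE carry through about a third as well as DOPG, possibly because they escape into the oil. The DOPG fraction can more than double, so retentions and final composition need measuring by LC-MS.

Her liposomes, however, were only hydrated and extruded, and those steps do not detectably alter the proportions of this mixture. All the rᵢ are effectively equal and cancel, leaving fᵢ = xᵢ. Any overall loss in the extruder is already reflected in the phosphorus result.

She can thus use the weighed ratio directly: 0.15 × 2.0 mM = 0.30 mM, or 0.30 µmol of DOPG per milliliter.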